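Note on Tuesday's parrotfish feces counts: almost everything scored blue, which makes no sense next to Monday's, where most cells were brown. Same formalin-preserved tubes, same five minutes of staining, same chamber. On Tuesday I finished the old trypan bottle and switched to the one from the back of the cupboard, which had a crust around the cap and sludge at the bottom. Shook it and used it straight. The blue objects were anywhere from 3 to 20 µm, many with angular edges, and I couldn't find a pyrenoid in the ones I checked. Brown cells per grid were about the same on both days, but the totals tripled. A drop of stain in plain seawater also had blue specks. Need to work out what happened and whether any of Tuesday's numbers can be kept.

The extra blue objects were almost certainly precipitated dye from the old bottle, which I resuspended by shaking. Angular edges, a wide size range and no pyrenoids all fit, and the specks in plain seawater show that they appear without any sample. Steady brown counts with tripled totals mean I added particles.

Tuesday's blue counts, totals and percentages have to go for every sample stained from that bottle, and subtracting a blank won't rescue something so uneven. I can keep the brown counts provisionally as unstained cells per volume, along with anything scored before the switch.

I'll replace the bottle, since evaporation and settling have left its concentration unknown. If I must use it meanwhile, I'll pass the supernatant through a 0.2 µm filter. Seawater can also precipitate trypan, so I'll run a blank with fresh stain, and rinse samples into PBS if specks persist. Once the blank is clean, I'll recount Tuesday's tubes plus two of Monday's, scoring only round cells of about 6 to 12 µm with recognizable contents.

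Monday's counts and the recounts can still estimate the fraction alive at fixation, since symbionts fixed alive in 10% formalin can exclude trypan during a five-minute stain while those already dead turn blue. That isn't assured, especially after long storage, so I'll check healthy, heat-killed and mixed symbionts fixed the same way and, if possible, stored as long. If they don't separate, I'll report only abundance and intactness, and use fresh feces for viability.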